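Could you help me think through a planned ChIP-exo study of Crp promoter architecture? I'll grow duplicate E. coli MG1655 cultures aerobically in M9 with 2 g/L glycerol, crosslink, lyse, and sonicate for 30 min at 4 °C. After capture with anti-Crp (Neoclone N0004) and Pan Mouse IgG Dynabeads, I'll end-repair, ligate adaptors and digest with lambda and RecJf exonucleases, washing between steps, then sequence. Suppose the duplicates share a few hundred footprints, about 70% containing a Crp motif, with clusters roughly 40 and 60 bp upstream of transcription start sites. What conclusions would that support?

I start with the cells: growth on glycerol keeps cAMP fairly high, so Crp should occupy many sites. Those complexes must then crosslink, survive sonication, expose the epitope and stop the exonuclease. Weak or poorly crosslinked sites can drop out along the way. That could shorten my list and distort peak heights, but it would not create motifs at particular promoter positions.

At capture, I wonder whether the antibody could collect another DNA-bound protein. To change the overall reading, that protein would have to account for much of a set in which 70% of footprints carry a Crp motif and cluster at characteristic Crp spacings. I find that implausible, although it could explain individual motif-free peaks. A crp deletion control would help classify those.

During digestion, the enzyme stops at a crosslinked obstacle, which could be RNA polymerase attached to Crp. Some boundaries may therefore belong to the larger complex. If that dominated, though, I would expect footprints shifted towards the start site and extending to roughly +20, rather than separate clusters near −40 and −60.

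I would conclude that the experiment maps a few hundred reproducible, predominantly genuine Crp sites during aerobic growth on glycerol. The clusters match class II promoters, with Crp near −41.5 overlapping the −35 region, and class I promoters, with Crp near −61.5. The motif-free 30% could include degenerate sites, indirect capture and background. I would not treat the list as exhaustive, and would want expression data before claiming that Crp activates any particular promoter.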